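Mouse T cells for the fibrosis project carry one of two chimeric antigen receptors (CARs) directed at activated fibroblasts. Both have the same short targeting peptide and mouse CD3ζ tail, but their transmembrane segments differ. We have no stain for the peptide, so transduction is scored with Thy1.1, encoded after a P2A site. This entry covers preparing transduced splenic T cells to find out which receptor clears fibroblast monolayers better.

1. **Blot for the receptor before matching cultures on Thy1.1.** One construct can make plenty of marker and almost no CAR, which would pass for a transmembrane effect. How often this happens is unknown, so check each one.
2. Around day five, stain Thy1.1 and lyse about five million washed cells per culture. Include untransduced cells from the same spleens to identify background bands.
3. Run equal protein on a reducing gel. Probe for GAPDH and the mouse CD3ζ cytoplasmic region, which both receptors share. Native CD3ζ runs near 16 kDa, and the CAR runs higher.
4. Divide unsaturated CAR signal by GAPDH signal, then by the Thy1.1-positive fraction, to approximate expression per transduced cell. No cutoff is validated, and surface display remains unproven.
5. If values are similar, match Thy1.1 fractions with untransduced cells and plate by Thy1.1-positive count. Otherwise, record the comparison as confounded.
6. If a CAR band is faint or absent despite good Thy1.1 and native CD3ζ, sequence the plasmid and test it without the marker. Plating extra cells cannot supply the missing receptor.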